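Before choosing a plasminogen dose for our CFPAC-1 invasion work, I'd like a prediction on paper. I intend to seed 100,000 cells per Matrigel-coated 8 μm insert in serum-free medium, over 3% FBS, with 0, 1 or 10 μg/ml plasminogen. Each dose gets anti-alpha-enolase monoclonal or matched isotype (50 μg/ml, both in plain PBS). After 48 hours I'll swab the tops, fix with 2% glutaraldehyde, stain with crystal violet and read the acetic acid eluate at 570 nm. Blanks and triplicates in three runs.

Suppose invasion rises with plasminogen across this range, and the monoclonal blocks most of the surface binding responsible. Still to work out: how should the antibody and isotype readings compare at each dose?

The comparison depends first on whether the antibody lasts. At 50 μg/ml it is roughly 330 nM, against 11 or 110 nM plasminogen. Even a million sites per cell would bind only about 0.2 pmol, versus roughly 70 pmol of antibody in 200 μl, so depletion over 48 hours is unlikely.

Slower growth could mimic reduced invasion, but halving the signal would take a whole lost doubling. Crowded cells in little serum probably manage only about one, so the antibody would have to nearly arrest them. That is unlikely when it cannot reach the cytosolic enzyme, and it should also show without added plasminogen.

Your zero dose isn't strictly plasminogen-free, since 3% FBS supplies perhaps a few μg/ml below the membrane. However, it arrives with plasmin inhibitors and must diffuse upward, and your assumed dose response means this background isn't saturating.

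I expect similar readings at zero, with the antibody perhaps slightly lower. At 1 μg/ml, isotype should rise while antibody stays near baseline. At 10 μg/ml the absolute gap should be largest, with antibody wells probably somewhat above baseline because blockade is incomplete. I would choose 10 μg/ml and keep the zero-dose pair.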